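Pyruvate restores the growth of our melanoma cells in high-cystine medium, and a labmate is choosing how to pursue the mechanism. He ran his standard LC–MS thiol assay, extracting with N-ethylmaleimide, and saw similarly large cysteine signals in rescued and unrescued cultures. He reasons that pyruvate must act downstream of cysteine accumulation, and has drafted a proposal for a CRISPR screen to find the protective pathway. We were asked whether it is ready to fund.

The proposal has dismissed a simple explanation that the assay cannot see. Pyruvate may protect by binding excess cysteine as the thiazolidine 2MTDC. N-ethylmaleimide reverses that binding in the extract, even under mild conditions, so rescued cells can give a full signal despite having less free cysteine.

Before screening, he should repeat the rescue and harvest into 80% methanol with no capping agent. He should quantify 1DC and 3GC, the permanent adducts cysteine makes with cellular triose phosphates, by HILIC–MS at [M+H]⁺ 194.0482. After matching for cell volume, he should ratio each to its labelled standard and compare with unrescued cultures. 2MTDC needs a standard-free aliquot, since the standards carry N-ethylmaleimide.

If both conjugates fall while 2MTDC rises, sequestration becomes a leading explanation and the screen loses its premise. If they stay high, a downstream mechanism is more plausible.

Either inference requires steady triose phosphates and unchanged export into the medium. Because these are indirect markers with a thin record, he should also show that blocking uptake with 0.5 µM erastin lowers them in his cells.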